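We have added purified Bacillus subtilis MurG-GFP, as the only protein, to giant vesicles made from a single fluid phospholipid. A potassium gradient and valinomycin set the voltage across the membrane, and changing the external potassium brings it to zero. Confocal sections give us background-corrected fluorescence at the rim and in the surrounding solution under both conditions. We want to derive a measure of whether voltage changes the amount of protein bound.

Rim fluorescence R is proportional to bound protein per unit area, and solution fluorescence S is proportional to free concentration. Below saturation, R/S therefore tracks binding affinity.

In living cells, a dimmer stretch of membrane can mislead, because depolarization clusters MreB and fluid domains, moving MurG into large foci without releasing it. These vesicles contain one lipid and no MreB, so that route is absent.

Use the ordinary ratio, (R/S at zero voltage)/(R/S with voltage), keeping ionic strength and imaging settings matched. A value reliably below one means weaker binding.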